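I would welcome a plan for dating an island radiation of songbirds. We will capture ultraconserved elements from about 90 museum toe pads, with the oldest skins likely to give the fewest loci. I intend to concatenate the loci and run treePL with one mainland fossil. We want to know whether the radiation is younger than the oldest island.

Find out whether your answer survives different analyses. Good support and a tight bootstrap interval cannot show that, because both come from one set of choices. There is a plant family in which single-fossil treePL ages move by 15–20 million years on a nearly unchanged backbone. For birds, that is only grounds for a test.

Start with the skins. Make three matrices, admitting birds with about 15%, 50% and 80% of loci, and obtain an age and interval from each. Record who drops out, since losing the earliest island branch changes which node you are dating. Do not assume the strictest matrix is best.

Next, align a subset of loci two ways, including the birds defining the crown and fossil nodes, and date both with topology and settings fixed. Codon-aware alignment suits only the coding loci. If the gap exceeds your interval, examine the alignments and try both across all loci. Separately, vary smoothing and calibration limits on one tree.

Publish the spread, and call the radiation younger than the island only if all of it is.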